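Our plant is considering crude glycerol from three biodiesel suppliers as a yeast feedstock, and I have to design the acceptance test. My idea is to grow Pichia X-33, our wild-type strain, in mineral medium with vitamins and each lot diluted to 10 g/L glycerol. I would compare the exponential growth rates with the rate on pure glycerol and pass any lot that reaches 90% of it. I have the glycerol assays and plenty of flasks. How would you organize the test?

Add histidine to every starter and test flask. X-33 is marketed as wild type, but its His4 carries a C557G substitution that makes it grow slowly without that amino acid. If histidine synthesis holds back your pure glycerol control, a mildly inhibitory lot could keep pace with it and pass. Traces of histidine in a lot could also make it look better than it is.

1. Settle on the test organism. Keep X-33 if that is what the plant will grow. If the result should represent wild-type Pichia, switch to Y-11430 (CBS7435), which should need no supplement. X-33 has over 70 additional mutations from its parent GS115 and an altered cell wall, so it may respond differently to impurities even when supplemented.

2. Size the dose. Borrowing the glucose estimate of 0.5 g of dry cells per gram, expect about 5 g/L of biomass, and possibly more on glycerol. At 10–15 mg of histidine per gram, demand is around 50–75 mg/L, which exceeds the customary 40 mg/L. Start with 100 mg/L filter-sterilized L-histidine.

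3. Validate it on pure glycerol. Run triplicates at 0, 100 and 200 mg/L from matching starters, preferably with Y-11430 alongside, which should barely respond. Measure OD hourly and obtain µ from the linear part of ln(OD) versus time.

4. Keep 100 mg/L if 200 mg/L is no faster. Otherwise, double again. The quantity 1 − µ(without)/µ(with) shows how far your original control would have fallen short. I cannot give you a dependable figure for that on glycerol.

5. Test the lots at the accepted dose, with equal pH and glycerol concentration and a pure control in every run. Blank each against its own medium, since crude glycerol is often colored. Apply your 90% threshold to µ(lot)/µ(pure).

6. Write the strain and histidine concentration into the specification, so that suppliers can reproduce the test.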